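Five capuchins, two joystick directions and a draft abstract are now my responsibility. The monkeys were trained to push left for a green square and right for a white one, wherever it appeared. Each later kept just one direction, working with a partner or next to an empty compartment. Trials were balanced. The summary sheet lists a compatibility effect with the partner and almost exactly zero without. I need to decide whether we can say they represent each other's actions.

That zero might be 50% minus 50%. Their training always demanded a push, and pushing every time earns exactly half marks on compatible and incompatible trials alike. The difference scores would hide this.

I will count each monkey's pushes to its own colour and to the other colour. If both are near ceiling, I will teach go/no-go with central squares, rewarding correct stillness as well as correct pushes, then rerun both conditions and verify that withholding lasts. Our "social" effect could then turn up beside the empty compartment. Other groups' findings conflict, so I need to see for myself.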